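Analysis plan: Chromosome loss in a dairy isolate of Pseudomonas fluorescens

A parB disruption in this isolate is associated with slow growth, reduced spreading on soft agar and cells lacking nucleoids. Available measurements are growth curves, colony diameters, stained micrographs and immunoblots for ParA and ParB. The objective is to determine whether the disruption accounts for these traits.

Base the primary comparison on a revertant made by complete allelic exchange and sequenced to exclude vector, duplication and disruption. Compare it with parent and mutant in matched medium and growth phase, scoring motility and at least 5,000 cells each. Recovery will implicate the exchanged region.

Normal immunoblots will not qualify a single-crossover strain as a substitute, because in P. aeruginosa such strains can stay defective in both segregation and motility. That evidence is narrow and may not transfer, so assay the integrant too, without counting its failure against causation.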